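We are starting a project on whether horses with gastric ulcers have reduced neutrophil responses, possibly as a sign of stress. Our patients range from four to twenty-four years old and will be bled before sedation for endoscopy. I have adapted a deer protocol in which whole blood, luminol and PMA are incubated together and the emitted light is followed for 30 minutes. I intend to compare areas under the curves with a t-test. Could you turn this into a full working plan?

Your 30-minute window comes from deer, whose blood peaks at about 10–15 minutes. With the recipe below, horse blood peaks at about 50–60 minutes. Stopping at 30 would leave the peak and much of the output unmeasured, and a horse that merely responds late would appear suppressed. Record for at least 90 minutes.

1. Collect heparinized blood, get a neutrophil count from that draw, and begin within 30 minutes.
2. Mix 90 µl of 10⁻⁴ M luminol with 10 µl of blood and 10 µl of 10⁻⁵ M PMA, which gives about 0.9 µM PMA. Substitute buffer for PMA in a second tube.
3. Incubate both in darkness at 37.5 °C, and measure them every 5 minutes throughout the run.
4. Inspect the curves from a few horses before settling the duration. Each must turn downward, and a maximum among the final readings means you need longer. The expected timing has little evidence behind it and may depend on the protocol, so repeat this check after any change of species, PMA concentration or temperature. Do not assume it applies to isolated cells or other stimulants.
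5. Divide all readings by the horse's neutrophil count. Otherwise, differences in cell number can hide or mimic differences in activity.
6. Commit in advance to a mixed model of the entire corrected curves, with ulcer group and time as predictors, a random intercept per horse and autoregressive errors. A t-test on areas discards the shape of the response. Output per cell seems to increase with age, so compare models with and without age by AIC or BIC.
7. Present peak height and area as supporting results, remembering that they are strongly correlated.

Be cautious about calling a low response stress, because that link is still tentative. Note lameness, which can accompany ulcers, recruit enough unaffected horses, and consider measuring cortisol.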